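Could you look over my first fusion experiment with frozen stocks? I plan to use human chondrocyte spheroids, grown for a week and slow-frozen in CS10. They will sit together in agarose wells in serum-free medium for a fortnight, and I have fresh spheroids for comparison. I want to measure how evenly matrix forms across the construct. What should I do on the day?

Most people would tip the thawed spheroids into their final medium and check overall viability. That number stays reassuring while surface cells die, and the constructs develop weaker staining and lasting glycosaminoglycan-poor seams. Freezing in CS10 does not prevent this.

Instead, thaw at 37 °C and keep every solution that warm. Wash each 1 mL vial's contents in 10 mL of DMSO-free medium with 90% fetal bovine serum. Give them five minutes in 50% serum, five in 10%, and a wash in serum-free medium. Expect almost all cells to survive, although early metabolism often lags.

Locate dead cells by confocal live/dead imaging, including an ethanol-killed control. Fuse at 2% oxygen, as 20% makes even fresh joints pale, and compare Alcian blue staining with your fresh constructs on day fourteen.

I think buried dead cells are the likeliest source of the seams, though finding equally pale seams between fully live surfaces at 2% oxygen would make me reconsider. Use the serum series unless direct transfer matches your fresh controls.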